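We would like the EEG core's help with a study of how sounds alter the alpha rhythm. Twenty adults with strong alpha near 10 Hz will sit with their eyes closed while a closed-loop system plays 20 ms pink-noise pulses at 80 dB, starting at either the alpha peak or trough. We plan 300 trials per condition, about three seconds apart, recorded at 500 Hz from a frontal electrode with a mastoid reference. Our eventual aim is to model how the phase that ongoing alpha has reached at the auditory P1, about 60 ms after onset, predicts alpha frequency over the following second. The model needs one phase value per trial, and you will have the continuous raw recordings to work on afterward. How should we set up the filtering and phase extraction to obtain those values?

The usual method is to band-pass the continuous recording forward and backward, apply the Hilbert transform, and read the phase at 60 ms. Its suitability depends on whether that value represents the ongoing rhythm.

Sampling is adequate, with 500/10 = 50 points per cycle. Strong eyes-closed alpha should give a usable phase even frontally, and three-second spacing should let brief responses fade. The mastoid reference affects absolute phase, but does so consistently across conditions. Continuous recordings also avoid epoch edges.

The serious difficulty is that a zero-phase filter and the Hilbert transform both draw on later samples, typically over hundreds of milliseconds for a narrow alpha band. An 80 dB pulse evokes a substantial frontal response with energy in that band, which could pull the estimate toward its own phase. Any subsequent frequency change could also leak backward. The predictor would then contain part of the outcome, potentially creating a relationship that 300 trials would not average away.

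A causal filter read at 60 ms excludes the future, but introduces a frequency-dependent lag and still admits the early evoked response. Stopping at onset avoids that response entirely. The cost is a forecast of 0.060 s × 10 Hz = 0.6 cycles, over which a 1 Hz frequency error gives 360 × 1 × 0.060 = 21.6 degrees of error. That is modest beside the 180 degrees separating the conditions.

The recommended plan is therefore to cut the raw data first, keeping the second before each onset. Detrend it, estimate onset phase with an endpoint-corrected Hilbert transform using a band about 2 Hz either side of the participant's alpha peak, and advance that phase by 360 × f × 0.060 degrees, where f is the participant's prestimulus alpha frequency. This estimates the phase that undisturbed alpha would have reached at P1.

As one precaution, run the same pipeline and model on sham peak and trough triggers in sound-free stretches, which measures both forecast error and any phase–frequency relationship present without sound.

Two roughly opposite phase clusters are expected. Confidence is high that they will be free of poststimulus leakage, and moderate that single-trial errors will stay within a few tens of degrees.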